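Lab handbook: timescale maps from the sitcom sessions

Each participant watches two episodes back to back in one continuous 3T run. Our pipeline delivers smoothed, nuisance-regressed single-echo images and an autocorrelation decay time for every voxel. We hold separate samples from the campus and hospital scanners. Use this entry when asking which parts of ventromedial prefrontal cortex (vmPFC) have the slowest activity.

1. Save each voxel's mean before denoising and divide it by the temporal standard deviation. This gives temporal signal-to-noise ratio (tSNR), which cannot be recovered from demeaned images.
2. Plot vmPFC decay time against tSNR. Expect longer decay where signal is worse, because noise around the sinuses seems to be slow rather than white. Experience elsewhere is mixed, so always look.
3. Regress decay time on tSNR and save the residuals. Never skip this, because signal quality may explain around half the spatial variance. Fit each scanner separately, since their scales can differ greatly.
4. Correlate the campus residuals with the hospital residuals. A single residual map may be mere estimation error. A match supports structure beyond tSNR, though artifacts fixed to anatomy can match as well.
5. Compare vmPFC with primary visual cortex, including a subset matched on tSNR. Which region is slower is more dependable than either duration.
6. Rerun with less smoothing and stronger high-pass filtering, because the association may weaken or even reverse when thermal noise dominates. Bear in mind that filtering also discards slow neural activity.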